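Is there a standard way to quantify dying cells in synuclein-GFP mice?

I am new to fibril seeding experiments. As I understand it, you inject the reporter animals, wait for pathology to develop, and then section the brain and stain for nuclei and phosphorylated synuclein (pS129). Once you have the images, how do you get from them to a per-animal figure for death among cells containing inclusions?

Accepted answer: The customary route is to accept only GFP inclusions confirmed by pS129, which undercounts death because the small unstained subset is often found in pyknotic cells.

The full rate is qa + (1 − q)b, where q is the share lacking pS129, a is their pyknotic fraction, and b is the pyknotic fraction among the rest. Confirmation gives you just b. Purely as arithmetic, q = 0.04, a = 0.75 and b = 0.03 give nearly 6%, twice what you would report. The association is unexplained and poorly quantified, so obtain your own values.

Choose fields and identify inclusions without looking at the antibody. Accept dense, bright GFP bodies, including flame shapes, that exceed limits set on unseeded transgenic tissue. Locate their nuclei in z, then grade pyknosis and pS129 independently. Divide the pyknotic cells by the whole GFP-selected set. Verify negatives with anti-GFP, an amyloid dye and TUNEL on additional sections.

Also break the figure down using NeuN, GFAP and Iba1. Late inclusions can be mostly astrocytic, and those durable hosts dilute the neuronal signal.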